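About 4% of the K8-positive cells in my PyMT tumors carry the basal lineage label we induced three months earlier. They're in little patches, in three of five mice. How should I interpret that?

Most likely a few luminal or tumor cells acquired the label directly and then expanded, so I wouldn't call this basal-to-luminal conversion yet. Each patch may be one clone, making your 4% only a handful of events. Count patches per mouse.

There are two easy routes to that result. PyMT tumor cells often switch on basal genes, particularly K14, so a slightly leaky driver could label them at any point in those three months. Alternatively, the pulse may have caught rare luminal cells or early lesions already expressing the driver. True conversion comes next, and is plausible because oncogenic signaling can unlock basal cell plasticity.

First check your existing sections with confocal stacks for reporter, K8 and K5 or K14, to confirm that the label and K8 share a cell. Then examine uninduced PyMT littermates at matched tumor burden, plus glands taken a few days after induction. Similar patches without induction indicate leak and call for a tighter driver. Labeled K8 cells just after the pulse call for a lower dose or earlier induction, before lesions form.

If both controls are clean across enough mice, remembering that two of your five were negative anyway, conversion becomes a reasonable interpretation, worth confirming with a second basal driver such as Acta2-CreERT2.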